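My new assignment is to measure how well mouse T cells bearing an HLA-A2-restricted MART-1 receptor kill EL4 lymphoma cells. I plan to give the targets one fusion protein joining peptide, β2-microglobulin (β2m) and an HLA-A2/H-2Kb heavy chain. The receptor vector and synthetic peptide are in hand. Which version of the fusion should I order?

I should start with the human β2m leader, human β2m, native Y84 and H74L, all together. For NY-ESO-1 on B16 melanoma, that trimer is recognized, whereas the customary versions, mouse β2m plus Y84A or a disulfide trap, draw nothing from T cells that kill peptide-pulsed targets. MART-1 on EL4 may behave differently, so I'll confirm recognition against a matched irrelevant-epitope trimer. If killing is absent, I'll compare the same T cells on trimer cells and pulsed cells expressing the untethered hybrid, both pretreated with IFN-γ. Specific killing of only the pulsed cells sends me back to the construct.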